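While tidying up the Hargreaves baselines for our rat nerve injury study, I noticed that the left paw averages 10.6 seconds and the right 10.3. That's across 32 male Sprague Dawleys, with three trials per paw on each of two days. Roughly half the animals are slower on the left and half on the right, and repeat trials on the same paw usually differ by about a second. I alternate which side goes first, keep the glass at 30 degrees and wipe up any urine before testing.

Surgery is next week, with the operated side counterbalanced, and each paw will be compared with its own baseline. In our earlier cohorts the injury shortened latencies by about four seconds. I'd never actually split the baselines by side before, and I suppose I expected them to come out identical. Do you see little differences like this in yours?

Small differences like that are entirely normal in Hargreaves baselines, and yours look good. A gap of 0.3 seconds is about 3% of the latency, well below your variation between trials and less than a tenth of the injury effect you expect. With the rats split about evenly on which paw is slower, there's no sign of a meaningful side bias. Two averages of a noisy measurement will almost never come out identical.

Even if the gap were real, counterbalancing the operated side and comparing each paw with its own baseline already takes care of it. There's no need to repeat the baselines or adjust anything. Use the mean of the six trials for each paw, keep the lamp intensity and the rest of your routine the same afterward, and go ahead with surgery next week.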